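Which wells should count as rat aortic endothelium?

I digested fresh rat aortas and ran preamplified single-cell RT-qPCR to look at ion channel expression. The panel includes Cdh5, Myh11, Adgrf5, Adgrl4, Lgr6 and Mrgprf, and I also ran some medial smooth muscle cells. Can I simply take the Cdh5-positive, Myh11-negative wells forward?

Accepted answer: That could leave you with nothing. Preamplification detects traces, and aortic endothelial cells can all carry weak Myh11. The evidence is limited and comes from mice, so plot Myh11 Ct for your candidates beside your smooth muscle cells. If nearly all candidates are weakly positive, try a cutoff midway between the two medians, provided it lands in a clear gap. Keep Cdh5-positive wells with later or undetected Myh11. Then confirm that they generally express Adgrf5 and Adgrl4 with little Lgr6 or Mrgprf, checking that this last pair marks your rat muscle cells.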